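A plant breeder would naturally assume that a useful resistance gene must sharply lower the overall disease score. Yet a gene can cut viral load and yellowing while leaf curling persists, and the curling keeps the combined score high.

Microbiologists face a similar difficulty when they total the stained biofilm in a well. Growth on the floor may respond strongly to a treatment, but a thick band at the liquid surface leaves the sum looking much the same. Both summaries bury one component's response under another component.

**Exercise**

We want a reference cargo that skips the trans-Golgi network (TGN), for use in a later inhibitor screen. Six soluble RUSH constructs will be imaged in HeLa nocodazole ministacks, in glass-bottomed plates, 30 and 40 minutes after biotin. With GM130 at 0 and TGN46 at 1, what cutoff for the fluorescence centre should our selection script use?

**Solution**

The script would collapse a whole distribution into one score. TGN cargo is the component we need to detect, while cis cargo, probably topped up from the ER, obscures it as curling and the surface band obscure their neighbours. A construct with two thirds in the TGN and one third at the cis face scores about 0.67, just like one confined to a late cisterna. We could select a reference that takes the very route it should avoid.

No cutoff at these times establishes bypass, because plateauing cargo may already be building up in the TGN. This isn't seen uniformly across laboratories, so test each candidate. Image again at 60 minutes or later, once the ER has cleared, and reject constructs that reach TGN46. For the remainder, look for a TGN peak by immuno-EM at plateau times. Add a furin site and blot the medium, rejecting candidates whose cleavage and gold distribution together indicate TGN passage.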